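A hasty reader of a DNA footprinting gel counts every band in the purine lane as adenine or guanine. If the strand contains the thymine substitute aminoallyl-dU, the count goes wrong, because that residue also breaks, by an unknown mechanism. More generally, a treatment can act beyond its intended targets and create some of the features being counted.

Consider a case from protein analysis.

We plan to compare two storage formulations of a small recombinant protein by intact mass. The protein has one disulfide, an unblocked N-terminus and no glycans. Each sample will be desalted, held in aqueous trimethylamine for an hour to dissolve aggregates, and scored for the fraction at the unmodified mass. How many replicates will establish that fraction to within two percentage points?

Every replicate passes through the same chemical treatment before being scored. Averaging reduces scatter, but cannot remove anything that the treatment itself produces. The trimethylamine soak corresponds to the cleavage reaction, and the protein's amino end to the overlooked residue, although the chemistry differs. If that end reacts, the unmodified fraction will be precisely measured and too low, and storage will take the blame.

With peptides, the reaction is established. Even fresh or distilled trimethylamine can contain formaldehyde, which adds 12.000 Da at the N-terminus. Triethylamine and tripropylamine likewise give additions of 26 and 40 Da. For a whole protein this is a suspicion, to be settled before choosing a sample size.

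Split one sample three ways: no trimethylamine, untreated trimethylamine, and trimethylamine left for 20 minutes at room temperature with 7–9 mol% n-propylamine to trap aldehyde. A reagent adduct should appear only in the second. If it does, pretreat throughout, and calculate the replicate number from the scatter among pretreated samples.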